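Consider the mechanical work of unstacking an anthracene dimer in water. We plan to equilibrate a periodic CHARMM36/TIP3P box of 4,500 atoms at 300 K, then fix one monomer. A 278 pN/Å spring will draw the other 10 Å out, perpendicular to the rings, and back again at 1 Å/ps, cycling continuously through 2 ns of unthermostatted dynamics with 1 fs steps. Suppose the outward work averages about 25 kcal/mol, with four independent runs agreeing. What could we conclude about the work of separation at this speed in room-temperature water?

The comparison with room-temperature water assumes that the box stays near 300 K. Integration drift at 1 fs should be small, but the spring continually supplies energy. Each cycle takes 20 ps, giving 100 cycles in 2 ns.

The return stroke does not cancel the outward work. Only the reversible part, probably a few kcal/mol, is recoverable, whereas drag at 100 m/s produces heat in both directions. Roughly 20 kcal/mol dissipated per stroke gives 40 per cycle, or 4,000 kcal/mol overall. About 1,500 waters have a heat capacity of roughly 30 kcal/mol per kelvin, so the box warms by over 1 K per cycle and roughly 100–150 K in total. Even outward dissipation alone would add about 70 K. Viscosity falls substantially over this range, so later pulls meet less resistance. Four runs agree because all heat alike.

The 25 kcal/mol therefore averages over progressively hotter water and probably underestimates the work at 300 K at this speed. It is also mostly friction, so it is no binding energy. Plotting temperature and work against cycle number should reveal the drift. The first few cycles give a provisional estimate, but the proper value requires thermostatted solvent or separate pulls from configurations equilibrated at 300 K.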